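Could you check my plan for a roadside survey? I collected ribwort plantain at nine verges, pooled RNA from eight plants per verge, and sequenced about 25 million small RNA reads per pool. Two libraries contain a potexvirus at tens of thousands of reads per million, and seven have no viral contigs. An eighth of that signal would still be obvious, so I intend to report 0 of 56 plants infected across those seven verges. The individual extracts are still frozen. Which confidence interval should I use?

Those 56 plants need testing before they can have an interval. Dividing by eight assumes that infected plants yield similar amounts of viral small RNA. Yield depends on both virus abundance and host silencing, and can differ a thousandfold within a species. A deep library can look negative with all eight plants infected, so your strong pools set no detection limit for the others.

1. Keep the frozen extracts separate. They will supply your counts.
2. List candidates from all contigs and earlier local surveys, searching a database that includes recently described regional viruses.
3. Map every library against every candidate. Record contigs, genome coverage and reads per million (mapped reads ÷ total reads × 1,000,000). A working flag is any two of a contig, over 200 reads per million and over 60% coverage. Unflagged viruses may still be present.
4. Run RT-PCR for each candidate on all nine pools, after checking primers against your assemblies. Including the seven apparently empty pools is the change most likely to alter your answer.
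5. Include positive and negative controls, sequence the products to exclude host bands, and re-extract surprising positives.
6. Test all eight plants in each RT-PCR-positive pool. Report positives divided by plants tested, with an exact binomial interval. List RT-PCR-negative pools alongside as pool results.

Where the methods disagree, inspect read lengths. Abundant 21–22 nucleotide reads across the genome support active silencing, but sparse reads of mixed length, or peaking at 24, also occur in RT-PCR-positive pools.

Evidence on how often sequencing misses infection is thin, and your paired pool results will show how it performs in your plantain. Until then, label the seven verges "not detected by small RNA sequencing; number infected undetermined." The other two each have at least one infected plant.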